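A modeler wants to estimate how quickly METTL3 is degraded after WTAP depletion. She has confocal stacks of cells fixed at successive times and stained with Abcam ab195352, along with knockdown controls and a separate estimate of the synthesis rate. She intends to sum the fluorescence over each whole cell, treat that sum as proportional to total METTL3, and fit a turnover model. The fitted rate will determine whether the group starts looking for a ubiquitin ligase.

Fluorescence arises when antibody binds an accessible epitope, so each compartment contributes its protein amount multiplied by its own detection efficiency. With nuclear amount N, cytoplasmic amount C and efficiencies a and b, the background-corrected sum is:

S = aN + bC.

Now move an amount x into the cytoplasm without destroying any:

ΔS = −ax + bx = −(a − b)x.

The sum tracks total protein only if a and b are comparable. For ab195352 staining, b is small, so relocation, which WTAP depletion causes, would be fitted as degradation. Knockdown lowers S whatever b is, and so cannot test the assumption. Nor can denaturing blots, where this antibody sees both pools. No correction factor is established, and dividing by a near-zero b would only amplify noise.

She must therefore change the measurement. She should repeat the time course with Proteintech 15073-1-AP, which stains both compartments. Since the evidence comes from one laboratory, she should confirm that its cytoplasmic signal rises alongside fraction blots and anti-tag staining of tagged METTL3. That gives her the redistribution. For the turnover fit, she should take total protein from whole-cell western blots, for which ab195352 remains suitable.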